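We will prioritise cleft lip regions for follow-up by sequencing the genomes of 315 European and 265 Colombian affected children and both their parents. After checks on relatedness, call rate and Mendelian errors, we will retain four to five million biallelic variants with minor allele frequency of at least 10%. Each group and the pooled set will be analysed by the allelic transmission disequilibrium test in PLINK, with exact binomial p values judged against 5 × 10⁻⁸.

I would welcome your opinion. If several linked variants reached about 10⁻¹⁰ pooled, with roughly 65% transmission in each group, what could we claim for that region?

The TDT asks whether heterozygous parents transmit one allele more than half the time, which protects it against population stratification. Might comparing each child with the other genotypes the parents could have produced change the finding? The allelic TDT is the score test for that very comparison under a log-additive model, so the two would agree closely, and your result clears the threshold roughly 500-fold.

You could claim a genome-wide significant association with cleft lip, with a consistent effect in both groups and a per-allele relative risk of about 1.9 (65/35). The linked variants mark an associated region without identifying the causal variant, and that region deserves priority for follow-up.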